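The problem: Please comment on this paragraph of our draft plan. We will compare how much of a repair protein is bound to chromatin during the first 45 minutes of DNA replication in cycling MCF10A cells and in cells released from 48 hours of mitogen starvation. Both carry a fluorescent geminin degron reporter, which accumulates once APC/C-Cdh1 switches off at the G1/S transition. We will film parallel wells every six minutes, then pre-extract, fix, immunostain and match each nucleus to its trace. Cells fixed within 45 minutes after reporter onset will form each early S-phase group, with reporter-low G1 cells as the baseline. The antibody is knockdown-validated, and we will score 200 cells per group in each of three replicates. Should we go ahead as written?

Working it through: The plan aims to sample the first 45 minutes of replication, but its clock starts when a reporter of APC/C-Cdh1 inactivation becomes visible. The comparison holds only if those events have the same close relationship in both conditions.

Several other concerns can be set aside. Six-minute imaging is adequate for the window, knockdown supports antibody specificity, and 200 cells in each of three replicates is reasonable. Pre-extraction may remove the reporter, but its trace has already been recorded.

The clock is harder to defend. Geminin degrons serve well for assigning phases in proliferating cells, where an error of half an hour scarcely matters. Origin firing, however, is a separate event, requiring licensed origins, sufficient kinase activity and initiation factors. From general cell cycle biology, prolonged starvation depletes many of those factors, along with cyclin A and the APC/C inhibitor Emi1. Released cells must rebuild them, so replication and APC/C shutoff need not keep their usual spacing. Altered reporter synthesis could also shift the time at which fluorescence crosses the detection threshold.

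If replication lags behind the reporter in one condition, that group will include cells that have not started. If it leads, the group will be further into S phase than intended. For a protein recruited with replication forks, either could create a reproducible difference despite identical recruitment. The reporter-low baseline cannot correct this and might itself contain replicating cells. The direction and size of any offset are uncertain, but even 20 minutes would occupy nearly half the window.

A brief EdU pulse before fixation would expose the problem within the existing workflow. Plotting the EdU-positive fraction against time since reporter onset locates replication onset in each condition, whereas merely discarding negative cells would retain those that started early.

The plan should therefore not proceed quite as written. Run that EdU calibration first in both conditions, and retain the present windows if labeling rises sharply at reporter onset in each. Otherwise, time the 45 minutes from a live replication marker, such as the appearance of PCNA foci.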